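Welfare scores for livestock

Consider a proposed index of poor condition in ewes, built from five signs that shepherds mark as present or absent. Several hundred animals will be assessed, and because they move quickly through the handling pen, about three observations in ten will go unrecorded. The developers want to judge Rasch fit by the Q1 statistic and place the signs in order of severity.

Estimate the model from the recorded signs alone, by marginal maximum likelihood. Completing the sheet with rounded model predictions looks tidier, but at this level of loss it makes Q1 reject a true model most of the time, even when signs are missed wholly at random.

Where filled records are essential, draw "present" with probability 1/(1 + exp(δ − θ)), for sign severity δ and ewe level θ. Restrict this to ewes with most signs recorded, keeping the others' observations. Drawing returns rejection to about 5%, but understates the spread of severities.

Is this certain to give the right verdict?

No. The unfilled analysis still rejects wrongly about one time in ten with a fifth missing. If a ewe's condition determines what gets missed, neither approach gets every index right at these losses. The rates also come from simulated five-item scales, so simulate flocks from your fit, delete observations randomly and by condition, and compare with the intact results.

Report severities from the unfilled fit, and retain a sign unless its misfit persists with draws or in fully recorded ewes.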